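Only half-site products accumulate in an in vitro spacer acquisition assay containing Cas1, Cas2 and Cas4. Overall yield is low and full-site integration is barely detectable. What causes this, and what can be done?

Most likely the PAM end remains untrimmed or held by Cas4, so only the other end integrates. Compare a fully pre-trimmed prespacer with and without Cas4.

1. If pre-trimming rescues integration, processing is limiting. Check the PAM, try 1 to 5 mM MnCl2, and use fresh, reduced Cas4, whose iron-sulfur cluster is oxygen-sensitive. The non-PAM end may need an exonuclease. With separately purified type V-A proteins, Cas1 can block Cas4, so try about 5 µM Cas4 alone on the prespacer first, or a co-expressed, co-purified complex.
2. If only the reaction without Cas4 works, titrate Cas4 down and check its salt carryover.
3. If neither works, suspect prespacer geometry or the target. Match the native spacer length, vary the 3′ overhangs, and use supercoiled plasmid with the full leader and repeat. Try excess Cas2. Host extract may supply a missing factor.

Take a time course too, because half-sites can disintegrate, and quench with EDTA and proteinase K before heating.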